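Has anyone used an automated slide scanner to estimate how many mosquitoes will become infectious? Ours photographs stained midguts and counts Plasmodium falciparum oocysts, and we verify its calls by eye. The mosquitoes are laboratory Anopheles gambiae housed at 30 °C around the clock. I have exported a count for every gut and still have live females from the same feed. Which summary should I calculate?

Calculate the fraction with any oocysts, then multiply by the probability that such mosquitoes ever acquire gland sporozoites. Your scanner cannot see that second step. It is almost certain at moderate temperatures, but heat keeps damaging infections after establishment. At 30 °C, expect roughly six in seven positive mosquitoes never to become gland-positive.

That figure is tentative, so use your remaining females to check it. Dissect glands daily until prevalence stops increasing, then divide the plateau by your scanner's positive fraction to get the probability. The plateau itself is your eventual infectious fraction.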